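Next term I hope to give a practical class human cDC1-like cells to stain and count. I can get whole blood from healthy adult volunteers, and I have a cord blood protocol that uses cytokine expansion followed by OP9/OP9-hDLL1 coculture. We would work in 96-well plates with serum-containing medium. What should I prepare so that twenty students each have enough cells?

Obtain human bone marrow mesenchymal stromal cells (MSCs). Using them instead of parental OP9 gives some ten times more live cells, and a greater percentage are cDC1-like. Also omit the cytokine-only stage, where non-mobilized adult progenitors won't expand. Seed sorted progenitors directly onto irradiated MSCs and OP9-hDLL1 (3:1), adding FLT3L, SCF, TPO, GM-CSF, IL-7 and M-CSF.

Success is uneven across labs, so rehearse before term with two donors, each grown on both MSC-based and OP9-based feeders for 14 days. Teach with MSCs if they give clearly more XCR1+CLEC9A+ cells per progenitor, and otherwise with the simplest sufficient culture.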